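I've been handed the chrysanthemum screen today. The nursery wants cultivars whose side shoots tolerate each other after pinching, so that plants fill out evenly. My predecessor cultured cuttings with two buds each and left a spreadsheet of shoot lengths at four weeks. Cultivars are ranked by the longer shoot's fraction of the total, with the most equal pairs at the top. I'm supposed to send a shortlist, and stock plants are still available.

What would put a cultivar at the top? Shoots growing side by side would, but so would a shoot that suppressed its neighbor, quit, and got caught. That could move a cutting from above 0.9 to nearly 0.5, and I'd be recommending exactly the behavior the nursery wants to avoid. With one date, I can't tell which happened.

I only know of this relay in certain Arabidopsis lines, so I shouldn't assume chrysanthemum does it. I'll rerun the candidates and measure both shoots every day. I'll set an activity cutoff from these curves, since 2.5 mm per day is an Arabidopsis figure, and list cuttings with no active bud separately.

The key job is one graph per cutting, upper length against lower, with dates connected. I want cultivars whose graphs mostly go up the diagonal. If I see an elbow, I'll check whether the late shoot began just as the early one faded. Single-bud cuttings alongside will tell me whether shoots also stop early without a rival. Wherever I find no relays, the old ranking can stand.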